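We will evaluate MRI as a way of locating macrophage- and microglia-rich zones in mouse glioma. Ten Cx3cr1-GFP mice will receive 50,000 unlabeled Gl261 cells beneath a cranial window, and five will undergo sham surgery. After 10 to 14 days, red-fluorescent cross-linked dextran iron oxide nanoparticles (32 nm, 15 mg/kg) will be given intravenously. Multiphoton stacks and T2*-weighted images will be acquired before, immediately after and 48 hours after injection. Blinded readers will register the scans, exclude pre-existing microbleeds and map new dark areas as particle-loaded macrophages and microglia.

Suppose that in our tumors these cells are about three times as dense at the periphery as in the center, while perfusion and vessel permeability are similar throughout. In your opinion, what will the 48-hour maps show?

The natural expectation is a rim of new signal loss around a less affected tumor center. With similar perfusion and permeability, particles reach both regions about equally, and the region with more phagocytes should retain more iron. By 48 hours, most circulating particles will have cleared, so the vascular darkening seen just after injection should largely have given way to signal from retained material.

The attribution could fail if Gl261 cells or infiltrating T cells took up enough iron to produce dark areas of their own. To erase or reverse a threefold gradient, they would need to hold a large share of the total iron, distributed differently from the macrophages. That is unlikely with these particles. T cells are poorly phagocytic and hard to label with untargeted dextran-coated iron oxide even deliberately. Glioma cells are numerous and can take up some by endocytosis, but their uptake per cell is far below that of macrophages, which make up a substantial fraction of Gl261 tumors. Their contribution should be a diffuse background that modestly softens the contrast. The multiphoton stacks will also show directly, within the depth they reach, how much red signal lies inside GFP-positive cells.

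The baseline scans account for existing microbleeds, and the shams show how much uptake follows surgery alone. Because T2* signal loss is nonlinear and extends beyond its source, the rim need not be three times as dark and may look somewhat wider than the cellular band.

The expected reading holds. The 48-hour maps should show new, probably patchy dark areas concentrated at the tumor periphery, with weaker darkening centrally and little in shams away from the surgical site. Those areas should correspond well to zones rich in particle-loaded macrophages and microglia.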